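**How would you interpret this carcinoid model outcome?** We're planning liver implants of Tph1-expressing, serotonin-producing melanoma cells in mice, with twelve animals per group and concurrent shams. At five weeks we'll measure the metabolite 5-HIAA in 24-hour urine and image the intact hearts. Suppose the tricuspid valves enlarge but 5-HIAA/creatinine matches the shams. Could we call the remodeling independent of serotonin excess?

**Best answer**

Your argument would rest on a negative from a test with two conditions: the substance must be abundant, and the body must handle it in a particular way. Failing either gives the same low number. Think of injured rats tested on a rotating rod, where one that won't try gets the same zero as one that can't hold on.

For you, serotonin production is the capacity being tested, and oxidation to 5-HIAA is the cooperation being assumed. Mice can also clear serotonin by glucuronidation, which might carry off the surplus. You would then underestimate exposure and acquit the likeliest culprit.

So no, you couldn't. In this model, 5-HIAA can remain near sham levels while urinary serotonin rises severalfold. Labs don't all agree, so test both in your cohort. Freeze the final 24-hour collections promptly, quantify unconjugated serotonin, and make ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] your primary measure. Compare it with shams, plot it against right valve volumes, and confirm that the left valves are spared.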